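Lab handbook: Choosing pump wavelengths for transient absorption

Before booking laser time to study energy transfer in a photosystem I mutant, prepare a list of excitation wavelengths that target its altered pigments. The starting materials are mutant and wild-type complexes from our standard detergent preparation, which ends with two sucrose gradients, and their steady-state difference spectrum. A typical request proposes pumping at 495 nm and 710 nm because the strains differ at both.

1. Treat targets at 350–520 nm as provisional. The standard preparation can leave different amounts of loose carotenoid in each sample, so choosing the largest difference may waste laser time on pigment that is not integral.
2. Save the initial spectra, then dilute both samples twofold with sucrose-free buffer and run parallel 10–30% sucrose gradients. This is the essential step, because it lets loose pigment separate. Stay at 0.05% dodecyl maltoside to preserve integral pigments.
3. Collect matching oligomers and remeasure identically. Scale baseline-corrected spectra by chlorophyll count divided by 550–750 nm area, so that concentration drops out.
4. Overlay mutant minus wild type from before and after. Remove 495 nm from the integral targets if its feature disappears while the red difference holds. Repeat the gradient if it merely fades, since three rounds may not suffice. Postpone the booking if the red difference changes, as this suggests damage or free chlorophyll.
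5. Choose wavelengths from stable features exceeding wild-type preparation variability. Verify any carotenoid target by pigment analysis of the repurified samples, because persistence only makes it a candidate.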